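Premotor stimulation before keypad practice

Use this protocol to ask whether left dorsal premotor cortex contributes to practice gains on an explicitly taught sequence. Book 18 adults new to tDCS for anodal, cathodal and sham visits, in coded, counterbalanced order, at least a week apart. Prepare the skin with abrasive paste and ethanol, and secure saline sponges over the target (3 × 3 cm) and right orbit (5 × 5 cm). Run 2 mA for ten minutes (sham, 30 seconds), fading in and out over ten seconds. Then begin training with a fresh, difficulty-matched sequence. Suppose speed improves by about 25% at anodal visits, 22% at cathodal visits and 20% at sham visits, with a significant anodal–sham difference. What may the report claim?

The report may claim that practice gains were about five percentage points larger after anodal stimulation with this montage than after sham. It cannot yet attribute that difference to left dorsal premotor cortex.

Passing 2 mA through a 9 cm² sponge gives about 0.22 mA/cm², roughly four times the density under a common 35 cm² pad at the same current. On abraded skin, ten minutes of this is likely to sting and cause redness well beyond a 30-second sham. Participants start out new to tDCS, but each experiences all three conditions and can compare them. Coding and counterbalancing do not hide those sensations, and expectation, arousal or extra effort could plausibly shift keypad speed by a few percentage points.

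The pattern fits that explanation, since both active conditions exceed sham. Cathodal stimulation is the better match for sensation, and anodal exceeds it by only three points. A significant anodal–sham difference does not establish an anodal–cathodal difference, so report that paired comparison with its confidence interval. A real cortical effect remains possible, although current from this montage also reaches neighbouring motor and frontal cortex.

To support the premotor claim, add an active control site matched for sensation, reduce discomfort by omitting abrasion or using topical anaesthetic, and collect sensation ratings and condition guesses. An anodal advantage over that control, with participants unable to tell which should help, would be much stronger evidence.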